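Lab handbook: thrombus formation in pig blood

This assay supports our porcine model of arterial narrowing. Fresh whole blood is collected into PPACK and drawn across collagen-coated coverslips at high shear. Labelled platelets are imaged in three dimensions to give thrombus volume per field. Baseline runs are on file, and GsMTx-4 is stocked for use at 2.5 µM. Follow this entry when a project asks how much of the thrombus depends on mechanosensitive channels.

A quick comparison of GsMTx-4 with vehicle can credit mechanosensitive channels with growth that really depends on ATP. In human platelets, this dose also inhibits P2X1 calcium signals by approximately 40%, and P2X1 contributes to thrombus formation in whole blood. That figure is approximate and may not transfer to pigs, so do not skip the first step.

1. Validate both drugs in pig platelets. Use washed, Fura-2-loaded cells with external calcium and 0.32 U/mL apyrase, which keeps P2X1 from desensitising. Stimulate with 10 µM α,β-methylene ATP and confirm that 1 µM NF449 abolishes a clear response, because a partial block would leave the ambiguity in place. Test GsMTx-4 separately to see how strongly it affects porcine P2X1.

2. Prepare four aliquots per animal so that each pig is its own control. Use vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and the combination (NG). Match the solvents, allow thirty seconds of peptide pretreatment, then perfuse and measure volumes.

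3. Base the conclusion on NG versus N. This is the essential step, because with P2X1 blocked in both, any further fall reflects action elsewhere.

4. Record 100 × (1 − NG/N) and 100 × (N − NG)/C for every pig. Name the denominators, since the first refers to P2X1-blocked volume and the second to untreated volume. Neither can be subtracted from the simple vehicle estimate to isolate off-target action, as pathways can overlap and NF449 shrinks the thrombus available to inhibit.

5. Troubleshoot if N equals C. The receptor may have desensitised, or the antagonist may have failed.

6. Run collagen-induced aggregation in a stirred suspension. A shear-dependent effect of GsMTx-4 should leave this response intact.

7. Enter the result as the P2X1-independent, GsMTx-4-sensitive component. These drugs cannot establish that Piezo1 is responsible without supporting genetic evidence.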